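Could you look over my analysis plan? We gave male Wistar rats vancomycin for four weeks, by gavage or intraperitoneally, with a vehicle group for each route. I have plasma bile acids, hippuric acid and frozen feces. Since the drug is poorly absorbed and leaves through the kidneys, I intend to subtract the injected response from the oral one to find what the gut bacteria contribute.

Hold off on subtracting, because you could erase microbial effects. Despite renal clearance, repeated intraperitoneal vancomycin can lower secondary bile acids and hippuric acid much as gavage does.

Compare each arm with its own vehicle. Expect hippuric acid to fall by either route. Rising taurine-conjugated primary bile acids indicate gut exposure more selectively, but their absence does not clear your injected rats. If those rats resemble the oral group, with several secondary bile acids down, drop the subtraction. Delivery through bile remains unproven, so measure drug and community composition in both arms' feces.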